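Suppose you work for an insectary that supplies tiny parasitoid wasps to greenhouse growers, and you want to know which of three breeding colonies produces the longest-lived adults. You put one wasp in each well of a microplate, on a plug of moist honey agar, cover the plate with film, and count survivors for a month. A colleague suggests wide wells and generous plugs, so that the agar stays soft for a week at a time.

Now, think about where the water goes. Under film, much of what leaves the agar stays in the well, where it can condense into drops as big as the insect. In fruit flies housed this way, those drops appear to be a greater danger than dry food. Certain strains tolerate a week in the same well while others die young, and wider wells fail to help and may even harm the older animals. Your worst colony could simply be the one that copes worst with wet walls.

So begin with 96-well plates, let the agar cool and its surface dry before covering it, and move all three colonies to new plates every two or three days. That frequent move is the part to protect when time is short.

We are borrowing from limited experience with male flies, where the mechanism is still unsettled, so check it in wasps. Run weekly and frequent changes beside your normal cages for the entire month, watch for stuck bodies, and let the most delicate colony determine everybody's timetable.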